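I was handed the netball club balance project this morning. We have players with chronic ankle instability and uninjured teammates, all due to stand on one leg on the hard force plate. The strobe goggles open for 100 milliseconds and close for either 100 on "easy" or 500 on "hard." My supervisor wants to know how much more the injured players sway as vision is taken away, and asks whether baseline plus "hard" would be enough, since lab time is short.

I shouldn't trust those labels. Dividing closed time by cycle length gives 50% and 83% occlusion, but taking one over the cycle length in seconds gives 5 and 1.7 Hz. "Hard" hides more while flickering more slowly, so these are two categories with no guaranteed ranking.

Healthy sway will probably have plateaued by "easy." The injured players might actually sway most there, so dropping it could lose our clearest group difference. That reversal is only weakly supported. I'll keep both settings, counterbalance them, and test the group-by-setting interaction two-sided.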